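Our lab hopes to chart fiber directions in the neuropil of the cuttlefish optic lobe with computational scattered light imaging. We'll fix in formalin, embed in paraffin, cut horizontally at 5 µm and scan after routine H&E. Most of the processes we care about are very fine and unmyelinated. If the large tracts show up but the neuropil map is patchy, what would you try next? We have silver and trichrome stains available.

Every option you list begins by dissolving away the medium in which the fibers are embedded. Yet scattered light reports on a fiber and its environment together, since it originates where their refractive indices differ. Exchange the environment and delicate structures may drop from view while thick bundles persist.

Your neuropil resembles vertebrate gray matter in its mesh of thin processes. There, orientations are readable in paraffin, fall to noise after xylene, and return only in part with staining, while white matter can be measured throughout. Wax probably increases contrast around the fibers. The choice of stain makes little difference, so I wouldn't expect much from working along your shelf, and gaps that persisted with each dye might persuade you that they were anatomical.

Try imaging unstained sections before the wax comes out. The evidence is modest even for vertebrate brain, and cuttlefish tissue may behave differently, so make it a direct test. Dry two or three consecutive sections below the wax's melting temperature, clean the exposed glass, and apply no solvent or mountant. Scan a complete rotation in 10–15° steps with illumination at about 45°. Choose a fresh exposure, as your H&E setting may saturate the camera.

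Then stain and rescan one of them. If wax is helping, the gaps in its stained map should contain coherent orientations in all the waxed scans, while the tracts agree at both stages. In that case, collect the whole series in paraffin.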